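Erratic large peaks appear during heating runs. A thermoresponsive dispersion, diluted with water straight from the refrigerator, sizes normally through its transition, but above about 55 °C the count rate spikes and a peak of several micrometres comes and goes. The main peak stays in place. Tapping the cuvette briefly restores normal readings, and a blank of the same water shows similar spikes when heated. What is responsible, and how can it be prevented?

Air bubbles are almost certainly responsible. Cold water holds more dissolved gas, which comes out on heating and forms bubbles that scatter strongly and register as micrometre particles. Tapping dislodges them, and the spikes in the blank, together with the steady main peak, argue strongly against sample aggregation.

To prevent them:

1. Filter the water at 0.2 µm, then degas it under vacuum with stirring for 15 to 20 minutes. Alternatively, boil it briefly and let it cool in a full, covered bottle. Simply warming to room temperature helps, but leaves enough gas to form bubbles when hot.
2. Dilute with this water at room temperature, soon after degassing. Mix by gentle inversion, since vortexing puts air back.
3. Pipette down the wall of a clean, unscratched glass or quartz cuvette, as scratches and dust seed bubbles. Cap it to limit evaporation.
4. Allow about five minutes at each temperature, and tap off any visible bubbles before measuring.

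To confirm the fix, heat degassed and untreated blanks through the same programme. Only the untreated one should spike. If both do, try another cuvette and hold the water about 10 °C above your highest measurement temperature before cooling and using it.

Your existing data through the transition should be usable, but repeat the runs with spikes, because bubbles distort the Z-average and PDI even when the main peak stays put.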